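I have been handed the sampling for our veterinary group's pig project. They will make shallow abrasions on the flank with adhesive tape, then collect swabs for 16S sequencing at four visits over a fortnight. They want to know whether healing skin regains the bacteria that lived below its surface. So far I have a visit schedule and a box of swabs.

I'm tempted to use the fresh abrasion as my deep baseline, but it may yield only contaminants, making recovery look poor. On human upper buttock, about 10 strips leave enough bacteria to sequence, while 15 make the wound and leave nothing detectable. Even those figures get mixed support, so I must check pigs myself. I'll run qPCR after 0, 5, 10 and 15 strips and take the deepest level dependably above blanks. Each baseline depth gets its own patch on one flank, and each visit gets an unswabbed wound on the other.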